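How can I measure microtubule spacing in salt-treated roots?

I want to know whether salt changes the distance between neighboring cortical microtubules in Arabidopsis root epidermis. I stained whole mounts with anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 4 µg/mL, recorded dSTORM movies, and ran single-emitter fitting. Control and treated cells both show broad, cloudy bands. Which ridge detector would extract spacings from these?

Best answer: Restain before choosing a detector, because those bands probably reflect too much secondary. The wall restricts TIRF, so you excite out-of-focus dye on top of autofluorescence. Crowded dyes also blink together, and the fitter places them between the real filaments. Ridge detection cannot recover those positions.

Keep your primary at 1 µg/mL and cut the secondary a hundredfold, to 0.04 µg/mL. Incubate for three hours at 37°C, wash, and postfix. Prepare roots at 0.02, 0.1 and 0.4 µg/mL alongside. Choose the condition with the best localization precision, calculated with background included, that still gives continuous filaments. Expect that to be around 0.04-0.1 µg/mL. Haze calls for more dilution, whereas gaps suggest overdilution or damage.

Before extracting spacings, confirm that single microtubules are about 50-60 nm wide and that neighbors about 70 nm apart separate. Do this for both treatments, or merged filaments could pass for salt-induced bundling. Evidence for this range is limited and labs report mixed results, so let your own series decide.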